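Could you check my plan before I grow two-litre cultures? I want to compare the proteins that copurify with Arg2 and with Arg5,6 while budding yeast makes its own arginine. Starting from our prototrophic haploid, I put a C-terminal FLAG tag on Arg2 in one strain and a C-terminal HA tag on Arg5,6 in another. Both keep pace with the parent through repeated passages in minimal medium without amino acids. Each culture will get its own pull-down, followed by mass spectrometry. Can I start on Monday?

Your two tags are in separate strains, so no cell contains more than one tagged enzyme. Trouble arises when C-terminal tags on Arg2 and Arg5,6 share a cell, where they can cause an arginine requirement even though each is tolerated alone. That cannot happen in your design, and you have already seen sustained growth without arginine in the very strains you will harvest. Go ahead on Monday.

1. Grow both strains and the untagged parent in your usual minimal medium, with at least three independent cultures each. Leave arginine out, because it represses and inhibits the pathway you want to study.
2. Harvest all cultures at the same mid-exponential density, and lyse them under identical, mild conditions.
3. Run each pull-down beside untagged lysate on the same resin, since anti-FLAG and anti-HA beads collect different contaminants.
4. Confirm bait recovery by western blot, then calculate each protein's enrichment over the matching control.

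When you compare the results, remember that Arg5,6 is cleaved into two enzymes, and your HA bait is the reductase.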